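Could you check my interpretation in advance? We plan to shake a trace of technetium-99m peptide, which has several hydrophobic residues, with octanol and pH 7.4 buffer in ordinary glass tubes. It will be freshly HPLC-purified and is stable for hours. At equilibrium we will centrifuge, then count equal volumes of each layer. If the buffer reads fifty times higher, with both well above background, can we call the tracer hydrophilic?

Most people would ask about free pertechnetate inflating the buffer counts, but fresh purification of a stable complex deals with that.

You do have a scarce solute meeting a large surface, where many feeble attractions can add up to heavy losses. Cotton used to collect fish mucus makes some proteins read low, probably by holding on to them. Likewise, ordinary glass can keep over 80% of a few micrograms of labeled peptide, even a hydrophilic one, leaving a dose far short.

To mislead you, however, that loss must enter your calculation, as it would if you counted one layer and obtained the other by subtraction. You are sampling both. Whatever the wall takes, the remaining tracer divides between the liquids in the same equilibrium ratio.

So yes, the tracer would be hydrophilic overall. Use your usual tubes, take the logarithm of octanol counts over buffer counts, and report a log D of −1.7.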